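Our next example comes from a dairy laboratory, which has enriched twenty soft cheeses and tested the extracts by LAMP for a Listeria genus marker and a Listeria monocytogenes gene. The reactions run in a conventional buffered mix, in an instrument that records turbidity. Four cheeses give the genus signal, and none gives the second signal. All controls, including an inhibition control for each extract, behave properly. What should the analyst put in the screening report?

If you rushed to call those four results suspect, you would be blaming a dye that isn't in the tube. With a pH indicator, a weak primer set can amplify in food extract yet make too little acid to change the colour, so negatives for unvalidated targets need another readout. But look at what this instrument measures. Turbidity comes from magnesium pyrophosphate formed during DNA synthesis, and it requires no fall in pH. The analyst reports as usual that Listeria was detected in four cheeses and L. monocytogenes was not detected.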